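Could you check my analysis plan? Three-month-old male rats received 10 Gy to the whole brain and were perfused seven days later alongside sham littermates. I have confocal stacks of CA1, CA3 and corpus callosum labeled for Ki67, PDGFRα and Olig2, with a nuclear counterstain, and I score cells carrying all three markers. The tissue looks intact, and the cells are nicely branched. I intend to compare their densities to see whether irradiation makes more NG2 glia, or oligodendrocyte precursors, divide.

Dividing microglia can label for NG2 while keeping their branches, and they become much more numerous in the week after this dose. Whenever precursors are identified by NG2 alone, Iba1+ cells must therefore be excluded before the count can be interpreted.

Your cells, however, are identified by PDGFRα together with Olig2. That combination already excludes microglia, so their division does not add to your count. You need neither an Iba1 stain nor a correction, and you can proceed as planned.

1. Code the images so that the scorer cannot tell which rats were irradiated. Outline each region at matching anatomical levels, and sample it the same way in every animal.
2. Follow each Ki67+ nucleus through the stack. Confirm that Olig2 lies in that same nucleus and that PDGFRα surrounds it, rather than belonging to a passing process.
3. Use consistent counting boundaries so that cells at the edges of a stack are treated alike and none is counted twice.
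4. Divide the triple-positive count by the sampled volume in cubic millimeters. Obtain one density per rat for each of CA1, CA3 and corpus callosum.
5. Within each region, divide the mean irradiated density by the mean sham density. Give a confidence interval, using rats as the independent units.

Show the densities beside the ratios. Dividing precursors are sparse in normal gray matter, so a few cells in the shams can move a hippocampal ratio considerably.

You can report the outcome as the change in density of proliferating oligodendrocyte precursors at seven days. Whether the population grows or produces new oligodendrocytes would require separate measurements.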